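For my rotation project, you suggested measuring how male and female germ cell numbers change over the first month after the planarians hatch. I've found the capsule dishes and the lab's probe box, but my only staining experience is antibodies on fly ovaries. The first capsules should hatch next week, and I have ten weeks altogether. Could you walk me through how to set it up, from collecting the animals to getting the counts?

Use whole-mount double FISH for nanos and piwi-1. In new hatchlings, many ventral nanos-positive cells near the brain lack piwi-1 and are probably somatic, so nanos alone can more than double your starting female count. Start practising on spare juveniles and adults now, including no-probe controls.

Collect hatchlings daily into dated dishes. Fix ten each at days 0, 7, 14, 21 and 28, feeding weekly just after sampling so guts are empty at fixation.

Follow King and Newmark (2013): remove mucus in 5% N-acetylcysteine for 5 minutes, fix in 4% formaldehyde for 20, and store in methanol at −20°C. Around week seven, stain all ages together. Bleaching, overnight hybridization at 56°C, two antibody and tyramide rounds (quench peroxidase between them) and DAPI take about five days.

Take confocal stacks and count double-positive cells blind in Fiji, using individual slices because piwi-1 also labels neighbouring neoblasts. Check that those stain clearly before excluding cells. Score dorsolateral cells as presumptive male and ventral cells beside and just behind the brain as female. Record body length too, since development tracks size.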